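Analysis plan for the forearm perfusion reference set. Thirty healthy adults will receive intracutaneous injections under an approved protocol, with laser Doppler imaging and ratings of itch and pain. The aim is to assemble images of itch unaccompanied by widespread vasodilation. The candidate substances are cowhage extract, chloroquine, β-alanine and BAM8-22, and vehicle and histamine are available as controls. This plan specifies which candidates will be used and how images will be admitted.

Stimuli will be β-alanine (8.9 mg/mL) and BAM8-22 (0.04 mg/mL) in sterile synthetic interstitial fluid at pH 7.4. Minor local erythema from BAM8-22 will not disqualify an image. Cowhage extract is excluded because injection enlarges its vasodilated area roughly tenfold relative to spicules, probably by recruiting deeper mechano-insensitive C-fibres. Labelling it flare-negative for being non-histaminergic would contaminate the set. Chloroquine is excluded because injection causes flare and pain with little itch.

Agents and controls will be given as 50 µL injections at separate volar sites, at least 10 minutes apart. Scans will be acquired at baseline, 1.5 and 3.5 minutes, with separate 0–10 itch and pain ratings every 10 seconds for 6 minutes.

The outcome is A = max(N₁, N₂) × pixel area, where N₁ and N₂ count pixels exceeding baseline noise in the two post-injection scans. Because supporting evidence is limited, a pilot will check both agents and calibrate the provisional 1 cm² threshold against the controls. Trials showing spreading flare or peak itch below 1 will be reviewed before admission.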